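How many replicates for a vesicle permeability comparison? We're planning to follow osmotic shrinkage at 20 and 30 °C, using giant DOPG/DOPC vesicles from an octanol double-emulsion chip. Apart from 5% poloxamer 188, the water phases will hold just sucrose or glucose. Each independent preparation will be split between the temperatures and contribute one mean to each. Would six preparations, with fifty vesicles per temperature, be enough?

Best answer: The stock objection is that vesicles from one batch aren't independent, but taking preparation means deals with that.

Your numbers do assume that a familiar stabiliser level will deliver intact objects in a pared-down medium. Such levels don't always transfer, and if the objects break while forming, replication merely repeats the loss.

In your case the missing ingredient is glycerol. In its absence, 5% poloxamer can destroy vesicles during dewetting, when octanol leaves the membrane. You might have a handful per preparation, making the means noisy enough to hide a temperature effect. Or you might be fine, since some groups get good vesicles this way while others get almost none. The reason hasn't been tested.

Find out which group you're in with one small preparation, using an encapsulated dye and a fluorescent lipid. Count vesicles that stay filled, because detached oil proves nothing. If most of the dye has escaped and vesicles are rare, try 1 mg/mL poloxamer outside (0.1% w/v) and 0.2 mg/mL inside. Lingering oil caps are a separate problem. In one salt-free system they responded to confined flow around 1 mm/s, extra lipid or anionic lipid, or 2,000 × g for a minute. Then choose your replicate number from the variation among intact preparations.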